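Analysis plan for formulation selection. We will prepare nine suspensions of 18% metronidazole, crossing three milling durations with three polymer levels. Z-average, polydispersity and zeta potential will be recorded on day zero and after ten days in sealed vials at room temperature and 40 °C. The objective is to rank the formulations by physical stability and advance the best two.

Ranking by smallest size change could advance a formulation that has already recrystallised. Fine particles dissolve and feed sparse needles that light scattering can miss, making heavily milled, warm-stored samples particularly suspect. Our primary endpoint will therefore be needles longer than 2 µm, scored as present or absent by optical microscopy of undiluted, redispersed samples at 200× and 500×. Batches positive on day zero will count as initial failures and be excluded from the storage analysis. Only batches still needle-free at both temperatures will be ranked, regardless of the others' instrument readings.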